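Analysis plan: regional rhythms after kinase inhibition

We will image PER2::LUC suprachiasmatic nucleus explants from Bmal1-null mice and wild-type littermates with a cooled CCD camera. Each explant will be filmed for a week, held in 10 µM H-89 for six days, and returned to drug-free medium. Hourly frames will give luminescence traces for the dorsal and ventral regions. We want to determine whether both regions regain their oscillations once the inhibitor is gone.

Regional rhythms in these mutants arise from coupling between cells that lack working clocks. After days in H-89, that network usually stays arrhythmic through one medium change and restarts after a second, although the drug is reversible and wild-type tissue restarts immediately. Films ending after one change would understate recovery.

We will therefore score recovery after two washouts. Each insert will move into 1.2 mL of warm, drug-free medium with 0.1 mM luciferin and be sealed and imaged at 36 °C for three to seven days. We will then repeat the transfer, realign the regions, and image for at least another week. Wild-type and vehicle groups will receive identical changes, and additional mutants will move into fresh H-89 each time to test handling.

Recovery will mean repeated peaks in detrended traces, with intervals judged against that region's baseline. Neither a lone peak nor greater brightness will qualify, and a 24-hour period will not be required. Because evidence for the delay is limited, we will report the fraction recovering after each washout separately.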